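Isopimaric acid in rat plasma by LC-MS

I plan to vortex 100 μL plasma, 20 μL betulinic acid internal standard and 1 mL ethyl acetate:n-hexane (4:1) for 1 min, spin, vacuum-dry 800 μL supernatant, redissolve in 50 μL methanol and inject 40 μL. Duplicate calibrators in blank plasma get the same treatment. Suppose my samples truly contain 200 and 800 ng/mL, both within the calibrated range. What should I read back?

Your readout is the ratio of analyte to internal standard peak areas, compared with the same ratio in plasma calibrators. What matters is therefore whether samples and calibrators behave alike.

The step worth thinking about is the single one-minute extraction, which could leave some isopimaric acid in the plasma. However, this is a very lipophilic acid, and you are vortexing it with ten volumes of a solvent that also disrupts protein binding, so it should extract well. More importantly, the calibrators lose the same fraction. If recovery were only 60%, both the calibration slope and the sample signal would fall to 60%, and the calculated concentration would be unchanged. Betulinic acid, another lipophilic terpenoid acid added before extraction, should track most tube-to-tube differences in mixing, transfer and redissolving. A real bias would require recovery relative to the standard to differ systematically between your samples and the blank rat plasma, and nothing here suggests that.

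Sensitivity is also comfortable. At 200 ng/mL, your 100 μL contains 20 ng. You carry forward roughly 80% of the organic layer and inject 80% of the redissolved extract, so complete extraction would put roughly 13 ng on the column, or roughly 51 ng for the 800 ng/mL sample. Even half those amounts should be readily measured by LC-MS, and both concentrations lie within a range calibrated through the same procedure.

You need no correction for recovery, the 800 μL transfer or the concentration step, because the curve already includes them all. You should read back about 200 and 800 ng/mL, a fourfold difference, with ordinary assay scatter of roughly 10–15% or less.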